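Dear colleague,

Searching stool DNA for bile acid genes is meant to reveal whether gut bacteria can perform a particular conversion. In short bowel syndrome, several such genes turn up even when the products are nearly absent, probably because other bacteria carry similar ones. Agreement among markers means little when an outsider could supply them all. That brings me to your project.

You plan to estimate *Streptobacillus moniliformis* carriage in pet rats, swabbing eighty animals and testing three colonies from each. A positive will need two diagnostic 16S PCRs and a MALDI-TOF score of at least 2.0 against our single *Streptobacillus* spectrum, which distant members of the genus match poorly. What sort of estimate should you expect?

Your three tests resemble those agreeing genes. A sister species missing from the library could supply both the peaks and the primer sites, inflating your estimate. Laboratories differ on whether they see this, so find out locally.

Even when distant relatives fail, a strain with about 89% genome identity can pass all three tests, so they justify only "*Streptobacillus* sp." Before counting an isolate, confirm that it clusters with the type strain and verified isolates in a combined *groEL*, *recA* and *gyrB* tree. If it sits on a neighbouring branch, sequence its genome and withhold the name unless average nucleotide identity reaches the 95–96% boundary.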